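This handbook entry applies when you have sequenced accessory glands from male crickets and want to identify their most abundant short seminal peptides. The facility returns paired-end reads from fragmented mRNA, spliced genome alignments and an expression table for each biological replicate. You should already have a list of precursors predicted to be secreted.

1. Verify start and stop positions, because automatic annotation often misdraws small genes.
2. Divide aligned coding bases by coding length. Whole-transcript TPM can put a scarce peptide first when reads accumulate in a long 3′ untranslated region.
3. Express each depth per million of the summed depths of all coding genes, so that replicates are comparable, and rank their averages.
4. Examine coverage for every high-ranking gene, because a total hides where reads lie. Require reads across the mature peptide, and keep the coding rank when untranslated reads explain a discrepancy.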